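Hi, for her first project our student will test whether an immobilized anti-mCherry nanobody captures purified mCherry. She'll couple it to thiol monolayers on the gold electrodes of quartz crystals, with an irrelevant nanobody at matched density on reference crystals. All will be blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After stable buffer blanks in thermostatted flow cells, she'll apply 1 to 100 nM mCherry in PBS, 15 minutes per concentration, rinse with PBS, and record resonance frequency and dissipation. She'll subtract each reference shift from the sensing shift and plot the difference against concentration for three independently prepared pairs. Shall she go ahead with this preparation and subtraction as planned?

A quartz crystal responds to any mass coupled to its surface, including trapped water, and to the density and viscosity of the liquid above it. What matters is whether anything besides capture could produce a concentration-dependent shift on the sensing crystal that the reference would miss.

Bulk effects are poor candidates. At about 27 kDa, 100 nM mCherry is under 3 micrograms per milliliter, far too little to change viscosity appreciably, and any glycerol or salt carried over from the stock reaches both crystals. Temperature drift and loss of loosely held BSA after overnight storage could move the frequency, but the cells are thermostatted, both surfaces have the same history, and she starts only after stable blanks.

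Nonspecific adsorption would add real mass. However, mCherry or a trace contaminant sticking to the monolayer, BSA or nanobody framework should do so similarly on an irrelevant nanobody at matched density. An accidental difference in blocking is unlikely to favor the sensing crystal consistently across three independent pairs. Dissipation will show whether the layer's softness changes substantially, which would matter mainly for converting frequency to absolute mass.

She could also miss real binding if the signal were too small. Yet even 50 nanograms of active nanobody per square centimeter could capture roughly 90 nanograms of mCherry over that area, giving about 5 Hz on a 5 MHz crystal, comfortably above normal noise. Nanobodies generally tolerate a night in cold PBS well. The lowest concentrations may not equilibrate in 15 minutes, so the curve's midpoint need not equal the dissociation constant, but her question is whether capture occurs, and the upper concentrations should show that.

None of these poses an appreciable risk of a misleading answer. She should go ahead with the preparation and subtraction as planned.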